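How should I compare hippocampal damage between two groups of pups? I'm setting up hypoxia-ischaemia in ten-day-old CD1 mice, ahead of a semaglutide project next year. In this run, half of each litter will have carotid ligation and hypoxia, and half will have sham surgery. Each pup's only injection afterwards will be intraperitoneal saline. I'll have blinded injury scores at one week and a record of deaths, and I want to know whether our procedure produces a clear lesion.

Most people would start by plotting every pup's score and running a rank-based comparison of injured against sham animals, and that is the right choice here.

Scores in this model can mislead about a treatment when the pups receive semaglutide. That drug produces rapid, lasting hypoglycaemia, and at 0.5 µg/g it shows no benefit, although a lower dose with oral glucose protects. Your pups get only saline, so next year's drug has no bearing on this comparison.

Randomise within litters, keep the scorer blinded, and use a Wilcoxon rank-sum test stratified by litter. Report the median and interquartile range for each group. Give the number of deaths in each as well, and decide beforehand how those animals will be scored. If they get the maximum, show the survivors' results alongside.

If the ligated pups have clearly higher scores, with damage mainly on the ligated side, conclude that your procedure works. If they resemble the shams, review the ligation, oxygen concentration, duration of hypoxia and chamber temperature. Go ahead with the run as designed.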